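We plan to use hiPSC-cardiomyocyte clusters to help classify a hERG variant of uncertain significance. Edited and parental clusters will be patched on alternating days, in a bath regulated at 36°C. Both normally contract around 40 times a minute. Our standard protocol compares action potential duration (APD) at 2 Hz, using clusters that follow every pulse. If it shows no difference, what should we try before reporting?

People will suggest temperature drift, but your regulated bath takes care of that.

I would look at the step that all your samples undergo to become measurable. If it acts on the living system, it can change the groups unequally, however evenly you apply it. In secretion research, a cargo-labelling antibody traps its target and makes an actin drug appear to promote fusion between granules, probably by holding up membrane retrieval. Seeing the drug's own effect requires leaving the antibody out.

For you, that step is stimulation, and the error runs towards missing an effect. Pacing probably pre-empts the late-diastolic drift through which some variants alter the next beat. Requiring capture at 2 Hz can also exclude the clusters with the longest APDs. You might report normal function for a variant that changes it.

Next, give spontaneous beating a full analysis. Record for one to two minutes before any stimulus, without holding current, and average at least ten beats for APD, upstroke velocity and take-off potential. The most negative diastolic voltage is no substitute for take-off. If the longer-APD line is slower, compare overlapping cycle lengths. Then pace at 1 Hz, report capture by genotype, and treat spontaneous and paced APD as two prespecified endpoints, correcting for both tests.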